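Dear student,

A test that needs an event to have some further effect will overlook the occasions when it doesn't. Toxicologists meet this in artificial kidney tubules. They watch for a distress protein in the outflow, but some compounds kill without increasing it, possibly by interfering with its release. Those compounds look harmless.

Mycologists meet it when they estimate mating by counting colonies descended from two fused cells. Certain mutants fuse normally under the microscope yet leave few colonies, probably because growth stops afterwards. They get blamed for a fusion defect that they don't have.

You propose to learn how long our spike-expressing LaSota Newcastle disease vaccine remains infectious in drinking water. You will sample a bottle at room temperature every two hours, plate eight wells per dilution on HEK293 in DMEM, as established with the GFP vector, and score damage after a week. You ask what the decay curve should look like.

Your event is infection, and your distress protein or colony is a visibly altered monolayer. This vaccine may round only occasional HEK293 cells, so expect the curve to sit too low. It may reach the detection limit early, leading you to report that infectivity has gone while some remains. I can't predict the size of the gap.

The GFP vector doesn't vouch for the vaccine, because visibility changes with construct and medium, and DF-1 may show nothing. Please seed adherent Vero at 15,000 cells per well in glutamine-supplemented, serum-free VP-SFM. Add your dilutions the next day with 1 µg/mL TPCK-trypsin, and include fresh vaccine and trypsin-matched mocks. Then score aggregates and monolayer disruption on days 4 and 7.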